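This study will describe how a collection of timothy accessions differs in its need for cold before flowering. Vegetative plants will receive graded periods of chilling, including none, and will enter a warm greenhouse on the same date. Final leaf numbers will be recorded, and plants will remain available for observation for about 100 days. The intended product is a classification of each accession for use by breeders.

Classification will rest on heading date, the proportion of plants heading, and the shares of vegetative, elongating and generative tillers. Unchanged leaf number will not count as evidence against a response, because it often accompanies strong effects of cold on timothy heading.

Accessions will be called cold-requiring when heading occurs only after chilling, facultative when chilling makes it earlier or more complete, and unresponsive when unchilled plants head equally well. Every designation will specify the test photoperiod of 16 h. Any 20 h treatment will be analysed separately, as it can remove a northern accession's need for cold.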